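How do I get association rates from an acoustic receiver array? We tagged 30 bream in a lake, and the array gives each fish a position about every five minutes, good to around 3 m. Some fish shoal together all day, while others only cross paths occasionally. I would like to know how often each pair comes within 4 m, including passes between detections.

Check every pair's rate from interpolated tracks against its rate from near-simultaneous detections. Fit each fish a continuous-time movement model, predict on a common grid, and collapse contacts to five-minute windows before comparing.

Interpolation uncovers occasional passes. However, your error is close to your cutoff, so smoothing fish separately can push shoal-mates out of range for whole windows, even when any close moment counts. Those losses can exceed the gains. Tally rises and falls within and between shoals, and report raw rates too wherever shoal-mates drop.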